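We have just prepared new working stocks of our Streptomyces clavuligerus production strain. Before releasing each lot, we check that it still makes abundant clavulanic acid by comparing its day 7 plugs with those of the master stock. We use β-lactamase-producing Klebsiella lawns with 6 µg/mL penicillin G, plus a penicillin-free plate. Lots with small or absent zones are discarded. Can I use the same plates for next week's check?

Yes, keep using 6 µg/mL. That dose becomes a problem when weak inhibitor producers must be found, because they can look blank until retested at 60 µg/mL. You discard a lot whether its production is weak or absent, so telling the two apart would change nothing. Following abundant clavulanic acid is exactly what the low dose does well. Run plugs of equal age and size beside the master stock, check for an even lawn and no clearing without penicillin, and release the lots whose zones meet your usual standard.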